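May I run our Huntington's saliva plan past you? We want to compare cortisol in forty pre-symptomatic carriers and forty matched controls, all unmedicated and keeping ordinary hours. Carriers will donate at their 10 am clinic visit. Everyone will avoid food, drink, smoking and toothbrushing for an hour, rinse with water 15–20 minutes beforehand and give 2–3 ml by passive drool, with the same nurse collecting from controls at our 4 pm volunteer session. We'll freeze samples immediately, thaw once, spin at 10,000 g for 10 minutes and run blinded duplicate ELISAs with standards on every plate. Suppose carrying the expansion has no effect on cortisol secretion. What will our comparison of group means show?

A false group difference could emerge here even with excellent standard curves and closely agreeing duplicates, because those checks establish only that the cortisol in each tube was measured properly. Working backwards, storage, centrifugation, mouth preparation and the nurse are all shared. Collection time is the exception: every carrier donates at 10 am and every control at 4 pm.

Cortisol peaks about 30–45 minutes after waking and declines through the day, and saliva closely tracks the free hormone in blood. In people keeping ordinary hours, a rough estimate puts the 10 am concentration at one and a half to two and a half times the 4 pm value. That is large enough to show clearly with forty per group. Because time and carrier status coincide completely, statistical adjustment cannot separate them.

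A clinic visit may also be more stressful for a carrier than a volunteer session is for a control. That could raise the carriers' values further, although the effect is probably smaller and less consistent than that of the six-hour gap.

Even with no effect of the expansion, the carriers should therefore show a higher mean cortisol, roughly double that of controls and probably statistically significant. The difference would reflect time of day while resembling early overactivity of the stress axis. Both groups should be sampled in the same clock window, at a similar interval after waking and after the same quiet rest, most simply by booking controls into the clinic at 10 am. Alternatively, both could collect at home at fixed times after waking, which would also remove the clinic stress. With collection matched, the means should agree within sampling error.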